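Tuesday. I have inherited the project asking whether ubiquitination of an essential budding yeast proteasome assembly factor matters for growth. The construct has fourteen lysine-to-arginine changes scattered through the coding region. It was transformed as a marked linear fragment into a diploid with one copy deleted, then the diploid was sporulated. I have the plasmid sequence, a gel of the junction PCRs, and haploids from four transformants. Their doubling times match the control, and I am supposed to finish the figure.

What do I actually know about these haploids? The plasmid sequence describes what went in, and the gel locates the insertion. Neither reads the fourteen codons now in the chromosome. The fragment entered a cell with an intact homolog, so recombination or repair could have restored some lysines. One restored lysine might be enough for ubiquitination, giving me normal growth for the wrong reason.

So the figure waits until I have amplified and sequenced the whole gene from haploids of all four lines. I don't know how often such losses happen, so I will check every position, especially those distant from the marker or near the ends. Double peaks would suggest a second, wild-type copy. I also need the tetrad records, because dead marked spores would send me to sequence their parent, which might hold the complete mutant.

I will label each strain by the arginines it really has. If lysines keep returning, that won't prove they matter. I will supply the full allele from its own promoter on a centromeric plasmid, isolate deletion haploids carrying it, resequence, and compare against the same vector carrying wild type.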